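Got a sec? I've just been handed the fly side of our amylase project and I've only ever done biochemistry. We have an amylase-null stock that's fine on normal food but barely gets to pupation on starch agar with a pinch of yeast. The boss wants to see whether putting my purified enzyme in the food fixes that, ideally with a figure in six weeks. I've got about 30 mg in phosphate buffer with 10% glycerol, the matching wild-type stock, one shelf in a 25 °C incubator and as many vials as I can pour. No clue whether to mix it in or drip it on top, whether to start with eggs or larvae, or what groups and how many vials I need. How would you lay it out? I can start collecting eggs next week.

Mix it in and start with newly hatched larvae, which avoids variable hatching.

1. Pilot 0, 10, 50 and 250 µg/mL, with three vials each, adding enzyme below 40 °C to low-melting agarose starch food. Use 3 mL and 25 larvae per vial, with weighed, killed yeast.
2. In week three, run nulls with buffer, active enzyme, boiled enzyme, the same mass of BSA, or glucose, plus wild type with buffer. Use eight vials each across two collections. Both stages need under 15 mg.
3. Score pupation daily for two weeks and plot percentage pupated per vial. With so little yeast, boiled enzyme might help simply as protein, which BSA versus buffer will check. Judge catalysis by active versus boiled.

Match glycerol throughout, since larvae can use it, and keep stocks separate, because wild types shed amylase. Check spare food with iodine, and drip enzyme on daily if activity fades. Rescue may reflect starch digestion in the food itself.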